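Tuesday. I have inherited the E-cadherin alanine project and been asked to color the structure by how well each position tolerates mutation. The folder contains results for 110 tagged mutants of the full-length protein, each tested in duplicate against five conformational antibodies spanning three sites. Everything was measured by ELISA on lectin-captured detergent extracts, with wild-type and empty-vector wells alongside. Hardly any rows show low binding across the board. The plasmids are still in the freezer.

I could color nearly everything tolerant, but all I know is how these molecules behave after extraction and capture. Those steps might change epitope exposure or enrich an unrepresentative fraction. In membranes, many more mutants could fail. The evidence for that is too limited to predict what cadherin will do, so I need to look.

I'll retransfect and run flow cytometry on fixed, permeabilized cells. The apparently healthy mutants matter most, since repeating the few failures would reveal no missed defects. If time is short, I'll make sure conserved and buried positions are covered.

First I'll check that the ELISA was unsaturated and titrate the staining, aiming above five times background. Both datasets get the same treatment: I'll calculate 100 × (mutant − mock)/(wild type − mock), remove anything under about 40% expression, and flag mutants with all five antibodies under 50%.

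My figure therefore needs three colors, for retained in both, impaired in both, and format-dependent. If the third color clusters reproducibly in one domain, I'll check surface delivery before trusting either assay.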